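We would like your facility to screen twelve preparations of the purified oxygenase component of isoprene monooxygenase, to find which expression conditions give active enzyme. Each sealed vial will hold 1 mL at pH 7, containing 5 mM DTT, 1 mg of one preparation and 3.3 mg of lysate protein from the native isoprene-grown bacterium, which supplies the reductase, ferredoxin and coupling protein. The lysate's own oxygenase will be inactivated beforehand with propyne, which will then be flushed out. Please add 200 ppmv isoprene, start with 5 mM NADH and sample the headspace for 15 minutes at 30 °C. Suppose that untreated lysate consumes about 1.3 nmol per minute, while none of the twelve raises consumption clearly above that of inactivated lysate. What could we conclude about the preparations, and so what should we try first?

My first thought is that all twelve are inactive, but they share one assay, and I haven't yet seen evidence that it can detect added oxygenase. Untreated lysate shows that the native system works. It has never met propyne, and it doesn't have to reassemble around a purified component.

Could the measurement simply be too insensitive? The control consumes 1.3 × 15 = 19.5 nmol, which is evidently detectable, although a small fraction of that might disappear into headspace scatter. The pH, temperature, NADH and DTT support that control, assuming matched vials, so I wouldn't change those first.

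Residual propyne could inactivate the added enzyme. Flushing makes that less likely, but it cannot undo any damage to the partner proteins during treatment. Nor does it remove the dead native oxygenase, which may still bind ferredoxin and coupling protein.

Wouldn't a whole milligram of fresh oxygenase overcome that competition? It probably outnumbers the native enzyme, but it adds no partners. Those remain at dilute lysate levels, and a large excess of oxygenase, especially if partly inactive, could tie them up unproductively. Even a useful preparation might then give very little signal.

The preparations could certainly share a defect, such as missing iron, but that would look identical here. I therefore could not call them inactive or rank the expression conditions.

I would first try to establish rescue with one or two preparations, supplementing the treated lysate with separately expressed ferredoxin, coupling protein and reductase. My one precaution would be to run a gently separated native oxygenase fraction alongside as a positive control, against the same supplemented blank. Only if that restores consumption while the preparations fail would I revisit expression or purification. I am confident that the present screen would be inconclusive, but only moderately confident that partner supply is the cause.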